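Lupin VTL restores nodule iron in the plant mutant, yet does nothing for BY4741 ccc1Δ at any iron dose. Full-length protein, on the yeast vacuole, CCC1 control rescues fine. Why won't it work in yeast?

My best bet is the BY4741 background. Some nodule VTLs partially rescue ccc1Δ in DY150, a W303 derivative, yet do nothing in BY4741, for reasons that are unclear. Rescue by CCC1 does not show that your strain can reveal a weaker activity, so this failure is inconclusive and does not undermine your plant result.

Background may not matter for every VTL, so test it first. Get DY150 ccc1Δ and its wild-type parent, or delete CCC1 in another W303 strain and validate that. Compare untagged lupin VTL, your current construct, empty vector and soybean VTL1a in the same backbone, with and without 5 mM ferrous sulfate, lowering the dose if needed. VTL1a is known to rescue and is a closer control than CCC1. Score against the empty-vector mutant, since rescue may be partial.

If it also fails in DY150:

1. Activity may be too low for a growth assay. A nodule VTL probably works at the symbiosome membrane, with different lipids and partners, and bacteroids consuming the iron it delivers. Detoxifying a yeast cell is a different demand. Measure iron in cells after a few hours in a tolerated dose, around 0.5 mM, or better still in isolated vacuoles. A FET3-lacZ reporter is a sensitive alternative, as it rises when cytosolic iron is drawn down. Try a stronger promoter if yours is modest.

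2. A tag may be inactivating it. Fusions can reach the vacuole intact and still fail to transport. Unless the identical fusion rescued the plant, rely on the untagged coding sequence, and check that it matches the splice form made in nodules.

3. Expression may be costing as much growth as it restores. Compare with empty vector on inducing medium without added iron, and if the VTL strain is slower, use a centromeric plasmid or weaker promoter.

4. It may need something yeast lacks, such as a partner, phosphorylation or a particular iron chelate. This is hard to supply blindly, so changing system is the practical fix.

If VTL1a works in DY150 while yours changes neither growth nor iron content, leave yeast and try iron efflux from Xenopus oocytes, confirming surface expression. Meanwhile, you can report that the gene restores nodule iron, with direct transport still to be shown.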